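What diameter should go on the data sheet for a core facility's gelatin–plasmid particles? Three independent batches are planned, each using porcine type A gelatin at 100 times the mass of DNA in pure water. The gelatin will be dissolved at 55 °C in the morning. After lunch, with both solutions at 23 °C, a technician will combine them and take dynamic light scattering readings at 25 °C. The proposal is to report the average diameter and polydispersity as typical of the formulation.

Start with what the instrument records. Diffusing particles make scattered light fluctuate, and the speed of the fluctuations gives a diffusion coefficient, D. The hydrodynamic diameter follows as d = kT/(3πηD), where k is Boltzmann's constant, T is the absolute measurement temperature and η is the viscosity.

That equation describes whatever particles were formed, so the result also carries their assembly history. When type A gelatin and plasmid meet at 55 °C, at 100:1 in water, the particles are much larger and less uniform than those mixed at 37 °C or room temperature. Averaging hot-mixed batches would preserve that enlargement, because every replicate would share it.

Here the solutions meet at 23 °C. The morning's heating involves gelatin alone, so DNA neither encounters hot chains nor sits in a cooling mixture. There is no shared enlargement from hot mixing, and the usual average is the right estimate.

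Calculate the mean as (d₁ + d₂ + d₃)/3, and put it on the data sheet with the standard deviation between batches and the mean polydispersity index.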